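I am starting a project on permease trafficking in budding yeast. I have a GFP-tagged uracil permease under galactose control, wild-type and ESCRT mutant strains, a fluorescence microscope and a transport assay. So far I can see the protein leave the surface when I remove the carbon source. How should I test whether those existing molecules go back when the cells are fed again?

Limit new synthesis by turning off the promoter, and keep cycloheximide out of the culture in which you measure return. The drug is the obvious way to follow existing molecules, but it leaves Fur4 inside even vps37Δ cells, which otherwise recycle it efficiently.

Give about 90 minutes of galactose, followed by 20 minutes of glucose, and measure baseline uptake. Starve for roughly an hour, until the rim disappears. Refeed half the cells with glucose alone and half with glucose plus 0.1 mg/ml cycloheximide. Collect images and radiolabeled uracil uptake around 3, 10, 30 and 60 minutes, reporting 100 × uptake / baseline uptake.

Use vps37Δ as your positive control, and expect recovery only without the inhibitor. Wild type sends the permease to the vacuole.

The block has been shown only under narrow conditions, so let this split confirm it in your strains. You can then use it on mutants that retain surface permease. Slow loss in cycloheximide suggests impaired internalization, whereas normal loss despite delayed uracil-triggered clearance suggests extra recycling.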